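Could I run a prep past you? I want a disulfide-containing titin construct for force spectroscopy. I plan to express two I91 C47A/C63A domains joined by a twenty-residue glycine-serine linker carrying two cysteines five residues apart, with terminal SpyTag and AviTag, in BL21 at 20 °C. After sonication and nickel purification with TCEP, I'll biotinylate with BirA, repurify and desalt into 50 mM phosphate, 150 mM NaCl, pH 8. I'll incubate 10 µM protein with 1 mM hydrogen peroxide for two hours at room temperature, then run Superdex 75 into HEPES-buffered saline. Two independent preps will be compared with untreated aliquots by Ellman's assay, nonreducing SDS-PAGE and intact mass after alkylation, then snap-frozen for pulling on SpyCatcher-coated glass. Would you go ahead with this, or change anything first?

My first question is whether peroxide will close this loop cleanly. With the native I91 cysteines removed, only the linker pair should react. At pH 8, a useful fraction is thiolate, and I'd roughly estimate that 1 mM peroxide converts it to sulfenic acid within minutes, making two hours ample. Overoxidation would be a concern for an isolated cysteine, but here a partner five residues away on a flexible chain should capture the intermediate much faster than a second peroxide can.

Dimers seem unlikely for a related reason. The partner's effective local concentration is roughly millimolar or higher, against 10 µM protein, so loop closure should dominate, and Superdex 75 should remove most of any dimer. TCEP carryover could oppose oxidation, but repurification and desalting should leave far too little to compete with the peroxide.

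Then I think about the attachment points, since SpyTag contains a methionine and biotin is also a thioether. Using a rough rate constant of 0.01 per molar per second for exposed methionine, I get something under ten percent oxidation, and I'd expect biotin to be no more vulnerable. That might cost a few tethers, but it should not compromise the prep. Gel filtration removes the peroxide before freezing, so the exposure ends there.

Finally, I ask whether the checks would distinguish success from failure. Ellman's assay alone cannot separate a disulfide from overoxidized cysteine, and such a small loop may not shift on a gel. Intact mass after alkylation resolves this, because free thiols gain alkyl groups, oxygen additions appear in steps of 16 daltons, and the disulfide shows neither. The gel still reveals covalent dimers, and any air oxidation in the untreated aliquots would simply produce the same intended bond.

I'm fairly confident that the remaining risks are small and that your measurements would reveal them. I would go ahead as planned.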